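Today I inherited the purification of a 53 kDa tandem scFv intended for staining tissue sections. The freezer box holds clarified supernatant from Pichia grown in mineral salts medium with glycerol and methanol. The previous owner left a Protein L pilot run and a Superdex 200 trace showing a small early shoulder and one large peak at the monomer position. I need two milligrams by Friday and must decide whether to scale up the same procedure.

Is there any reason to add a column? There would be if the feed contained bovine plasma or much serum. Protein L can then carry along IgG, albumin bound to product, and kappa chains that hide under the monomer peak, and I would strip out the IgG on Protein G. But this is yeast grown on salts, glycerol and methanol, so no bovine protein entered the process.

I will scale up the existing two columns, neutralize the acid eluate promptly, run my usual gel and pool the main peak without its shoulder.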